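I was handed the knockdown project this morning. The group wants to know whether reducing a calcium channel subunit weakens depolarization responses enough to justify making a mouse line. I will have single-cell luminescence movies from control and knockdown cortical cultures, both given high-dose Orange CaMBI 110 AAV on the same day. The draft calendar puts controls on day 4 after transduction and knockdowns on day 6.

That calendar could create a false phenotype. By day 6, overexpressed CaMBI may have formed puncta, and those cells would fluoresce while giving little luminescence and no response. I would wrongly credit the knockdown. I will instead stagger matched pairs so both groups, including backups, are recorded on day 4. Since that day is only a rough guide, I will count puncta daily from day 3. I will exclude punctate cells blind to group and response, and report each group's excluded fraction. Only a difference among diffuse cells should influence the mouse decision.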